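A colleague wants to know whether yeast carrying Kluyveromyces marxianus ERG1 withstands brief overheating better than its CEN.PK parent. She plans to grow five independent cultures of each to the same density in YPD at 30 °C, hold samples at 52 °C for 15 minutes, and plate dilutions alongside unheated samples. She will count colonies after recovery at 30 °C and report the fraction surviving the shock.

The plan fits the question. These strains do call for care when the aim is continued growth in the heat. In YPD at 40 °C, the ERG1 replacement brings no detectable improvement in 24-hour density until the third daily passage, so a claim about sustained growth deserves about seven passages.

Her trait, however, is survival of 15 minutes at 52 °C. Neither strain grows at that temperature, and there is no stable growth to wait for. Passaging the cultures in the heat beforehand would change the question to how well heat-grown cells survive. One exposure followed by plating measures what she wants to know.

She should use equal sample volumes in identical tubes, time the exposure closely and cool all tubes in the same way. For each culture, survival is the colony-forming units per mL after heating divided by the colony-forming units per mL in its unheated sample. She can then compare the five log survival values per strain with a two-sided Welch's t-test. She should run the experiment as proposed and report the outcome as acute heat-shock survival.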